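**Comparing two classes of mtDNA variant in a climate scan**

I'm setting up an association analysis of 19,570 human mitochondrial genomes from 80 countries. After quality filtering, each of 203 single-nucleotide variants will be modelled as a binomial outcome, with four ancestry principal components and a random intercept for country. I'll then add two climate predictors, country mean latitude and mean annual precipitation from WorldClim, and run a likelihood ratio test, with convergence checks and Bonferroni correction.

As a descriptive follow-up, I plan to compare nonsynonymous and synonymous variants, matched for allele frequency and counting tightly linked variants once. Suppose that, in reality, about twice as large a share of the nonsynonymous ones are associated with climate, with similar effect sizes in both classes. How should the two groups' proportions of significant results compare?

The proportion significant in each class is approximately the share truly associated multiplied by the power to detect it, plus false positives. The twofold ratio survives if power is similar between classes and false positives are comparatively few.

Latitude and annual precipitation omit seasonality, altitude and variation within countries, so some real associations could be missed. This would distort the ratio only if nonsynonymous variants depended on the omitted features much more than synonymous ones did. Nothing given suggests that. Both classes face the same predictors, countries and threshold, with similar effect sizes. The obvious difference, that nonsynonymous variants tend to be rarer, is removed by frequency matching. Lost power should therefore reduce both proportions by about the same factor.

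False positives would not cancel in this way, because they add to both classes. Mitochondrial DNA does not recombine, and geographically clustered lineages can track climate through migration history alone. As an illustration, true shares of 20% and 10% at half power give 10% and 5% significant. Spurious hits in 1% of the unassociated variants would lower the ratio to about 1.8, and in 5% to about 1.5. The latter is some 200 times the nominal Bonferroni rate of 0.00025. Ancestry components and the country intercept will not remove all structure, but together with counting linked variants once, they make modest dilution more likely than loss of the contrast.

The nonsynonymous group should therefore show roughly twice the proportion of significant results, perhaps slightly less, with both proportions below the true shares. With at most 203 variants before matching and pruning, the hits may number only a handful per class, so the observed ratio could stray well away from two and need not itself be statistically significant.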